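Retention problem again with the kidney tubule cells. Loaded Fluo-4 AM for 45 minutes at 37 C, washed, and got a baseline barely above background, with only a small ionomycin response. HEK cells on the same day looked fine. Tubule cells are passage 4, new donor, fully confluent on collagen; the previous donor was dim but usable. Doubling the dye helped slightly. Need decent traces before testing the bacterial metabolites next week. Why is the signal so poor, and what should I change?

The tubule cells are most likely pumping the dye out, since they have organic anion transporters and P-gp at levels that vary by donor. Add 2.5 mM probenecid to the loading, wash and recording buffers, rechecking the pH. Load 4 µM Fluo-4 AM with 0.02% Pluronic, serum-free, for 30 minutes at 37 C, then wash and allow 20 minutes at room temperature.

Compare no inhibitor, probenecid, and probenecid plus 1 µM elacridar on one plate, finishing with ionomycin in calcium-containing buffer. Extra rescue by elacridar implicates P-gp. If neither helps, suspect poor uptake or cleavage, and try subconfluent cells or Cal-520 AM.

Probenecid also blocks uptake of metabolites such as indoxyl sulfate, so confirm next week's results without it, using the better-retained Cal-520.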